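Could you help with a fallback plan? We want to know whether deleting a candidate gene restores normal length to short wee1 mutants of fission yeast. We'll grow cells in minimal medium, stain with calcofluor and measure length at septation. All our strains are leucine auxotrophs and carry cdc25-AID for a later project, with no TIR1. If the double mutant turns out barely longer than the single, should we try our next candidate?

Before moving on, consider that your common background includes an altered component of the very pathway you are testing. An addition to a protein can reduce its amount. Healthy cells may absorb the shortfall while a mutant responds strongly, so the same alteration shifts different genotypes by different amounts.

Cdc25 removes the inhibitory phosphate that Wee1 adds. If the degron lowers Cdc25, your wee1 cells may already be partly rescued. A real suppressor could then appear to add little, and you might discard it.

For Cdc25 this is only a suspicion. But an uninduced degron can cut a protein about tenfold without TIR1, as it does to budding yeast Ndt80, leaving the wild type nearly normal while strongly suppressing a mutant. Having it in every strain doesn't cancel that.

So first blot tagged and untagged cells at matched growth stages, without auxin, using an antibody against Cdc25 itself. Then measure the wild type, both single mutants and the double, each with and without the tag, in independent cultures. If tagged wee1 cells are already closer to normal length than untagged ones, the tag is a suppressor. Credit your candidate alone if its deletion rescues the untagged mutant.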